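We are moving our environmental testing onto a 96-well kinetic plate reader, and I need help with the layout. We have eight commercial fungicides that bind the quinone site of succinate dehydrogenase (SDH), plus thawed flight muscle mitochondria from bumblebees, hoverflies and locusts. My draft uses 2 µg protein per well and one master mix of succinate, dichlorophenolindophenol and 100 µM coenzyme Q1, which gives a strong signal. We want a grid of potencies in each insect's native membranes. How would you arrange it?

Change the master mix before arranging any wells. Coenzyme Q1 competes with these fungicides, and a shared concentration can still weaken inhibition unevenly across your grid. Use cytochrome c as the acceptor, with no quinone supplement.

1. Make the mix from 10 mM phosphate at pH 7.8, 0.1 mM EDTA, 0.5 mM cyanide and 3 µM rotenone.

2. Use a pilot plate to find loadings that give all three insects similar uninhibited SDH activity.

3. Give half of each plate 10 mM succinate and the other half 20 mM glycerol-3-phosphate. Both halves depend on membrane quinone and complex III, but only the first needs SDH.

4. Preincubate identical fungicide series in both halves, keeping DMSO uniform. Include vehicle wells, plus 15 mM malonate blanks on the succinate side.

5. Dispense oxidized cytochrome c to 50 µM, read initial slopes at 550 nm, and fit blank-corrected, vehicle-normalized rates for IC50.

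Enter a value as SDH inhibition when its glycerol-3-phosphate counterpart is much larger, typically beyond tenfold. Flag closer pairs as possibly involving complex III, and follow them up with separate assays of that complex and glycerol-3-phosphate dehydrogenase.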